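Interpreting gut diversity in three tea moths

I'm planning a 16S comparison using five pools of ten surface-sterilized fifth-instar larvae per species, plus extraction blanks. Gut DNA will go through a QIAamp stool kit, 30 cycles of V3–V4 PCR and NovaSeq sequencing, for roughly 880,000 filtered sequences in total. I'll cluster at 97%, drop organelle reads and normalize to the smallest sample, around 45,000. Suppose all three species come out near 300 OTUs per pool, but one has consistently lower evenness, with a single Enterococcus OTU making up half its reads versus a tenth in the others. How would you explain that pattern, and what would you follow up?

Similar richness with lower evenness is just what you would get if one member of a similarly sized community became dominant. The first thing I would check is whether that dominance hides rare OTUs. At 45,000 reads, you have about 22,500 left for everything else in the dominated species, against 40,500 in the others. That still averages roughly 75 reads per remaining OTU, so you may lose a few of the rarest, but it cannot create the evenness difference.

Caterpillar guts can carry few bacteria, so reagent and leaf DNA may contribute to the 300 OTUs. Your blanks address the reagents, and a contaminant is unlikely to take half the reads consistently in just one species if extractions are intermixed. Enterococcus is also a very ordinary inhabitant of the alkaline caterpillar gut. Lysis efficiency and 16S copy number can skew its percentage, but with the same protocol they are unlikely to produce the ninefold shift in its ratio to other reads.

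The main limit is that these are proportions. The pattern could reflect more Enterococcus or fewer of the other bacteria, although either would be a real difference in community structure.

I would read the result as similar detectable richness, with one species' gut community dominated by Enterococcus, plausibly favoured by its gut conditions or feeding history. Recalculate evenness after removing that OTU and rarefying again, since convergence would show that it accounts for the difference. Then use total 16S and Enterococcus-specific qPCR per gut, with primers that avoid organelle DNA, and resolve the OTU through sequence variants and cultured isolates. Testing individual larvae reared on the same tea leaves would show how widespread the dominance is and whether it follows the host species.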